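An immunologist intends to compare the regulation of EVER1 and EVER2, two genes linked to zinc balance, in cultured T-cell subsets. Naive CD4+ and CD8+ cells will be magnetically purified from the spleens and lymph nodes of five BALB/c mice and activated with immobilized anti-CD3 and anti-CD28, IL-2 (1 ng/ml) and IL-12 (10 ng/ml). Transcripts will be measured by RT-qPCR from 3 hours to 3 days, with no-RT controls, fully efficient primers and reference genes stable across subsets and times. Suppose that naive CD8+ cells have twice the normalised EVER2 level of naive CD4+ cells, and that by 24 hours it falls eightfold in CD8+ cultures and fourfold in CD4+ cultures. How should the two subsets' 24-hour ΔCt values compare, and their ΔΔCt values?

With fully efficient primers, the product doubles every cycle, so each halving of a transcript delays its Ct by one cycle. ΔCt is the EVER2 Ct minus the reference Ct, and ΔΔCt is a sample's ΔCt minus that of its calibrator, here the same subset's naive cells. Stable reference genes make ΔCt comparable across subsets and times. Immobilized antibodies are an artificial stimulus, but both subsets receive it and the comparison concerns these cultures, so any difference from antigen-driven activation leaves the calculation unchanged.

If naive CD4+ cells have a ΔCt of x, naive CD8+ cells, with twice the expression, have x − 1. A fourfold fall adds two cycles, bringing CD4+ cells to x + 2. An eightfold fall adds three, bringing CD8+ cells to x + 2 as well.

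The 24-hour ΔCt values should therefore be equal, while ΔΔCt is +3 for CD8+ cells and +2 for CD4+ cells, corresponding to 0.125 and 0.25 of their naive levels. The CD8+ cells start higher and fall further, reaching the same normalised expression.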